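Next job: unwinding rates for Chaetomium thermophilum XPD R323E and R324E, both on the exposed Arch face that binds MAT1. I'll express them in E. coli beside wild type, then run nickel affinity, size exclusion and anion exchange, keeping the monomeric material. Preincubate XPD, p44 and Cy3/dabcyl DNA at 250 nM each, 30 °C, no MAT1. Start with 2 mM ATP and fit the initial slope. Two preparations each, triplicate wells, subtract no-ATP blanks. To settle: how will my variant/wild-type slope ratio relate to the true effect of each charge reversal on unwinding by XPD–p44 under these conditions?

The variant/wild-type slope ratio should be a fair estimate of each charge reversal's effect on unwinding by XPD–p44 under these conditions, within preparation and well scatter. A ratio near 1 means little effect, and 0.3 means roughly 30% of the wild-type rate.

While little substrate has been consumed, the blank-corrected rise in Cy3 fluorescence is proportional to strand separation. All three proteins get the same DNA, p44 and ATP, so the conversion from fluorescence to product cancels in the ratio. With MAT1 absent, altered MAT1 binding cannot contribute.

Could a low ratio just mean that the substitution has wrecked the fold? That would need a single surface change to unfold a substantial share of the protein, and the damaged material to purify like native XPD. These arginines are exposed, so replacing them leaves core packing intact, and a lost surface salt bridge usually costs little stability. The protein comes from a thermophile that grows at around 50 °C, leaving a generous margin at 30 °C. Keeping the monomeric material through size exclusion and anion exchange also removes aggregates and most grossly misfolded protein. Misfolding is therefore too unlikely to change the reading.

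I'll average the triplicates within each preparation, divide by the wild type run alongside, and report both preparations' ratios for each variant as its relative unwinding rate.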